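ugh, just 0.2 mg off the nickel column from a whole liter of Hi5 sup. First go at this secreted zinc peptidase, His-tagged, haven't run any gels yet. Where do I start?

Start with a gel and anti-His blot of the cell pellet, supernatant, flow-through and eluate, plus an activity assay or a blot for the enzyme itself if possible. My bet is poor capture, especially if you loaded the medium directly.

1. If tagged protein is in the flow-through, blame the medium, which is acidic and strips nickel. Exchange into 20 mM Tris, 300 mM NaCl, pH 8, spin and reload, or use Ni Sepharose excel.
2. If little appears anywhere, check your virus and compare 48, 72 and 96 hour harvests.
3. If it's mostly in the pellet, try a melittin or gp67 signal peptide.
4. If the flow-through contains enzyme but no His signal, suspect tag loss. Carboxypeptidases such as ACE2 can trim their own C-terminal tags during culture, so move the tag or use ion exchange. If you don't need activity, try an inactivating mutation.

Keep the flow-through cold, and avoid EDTA in your buffers, since it removes the zinc.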